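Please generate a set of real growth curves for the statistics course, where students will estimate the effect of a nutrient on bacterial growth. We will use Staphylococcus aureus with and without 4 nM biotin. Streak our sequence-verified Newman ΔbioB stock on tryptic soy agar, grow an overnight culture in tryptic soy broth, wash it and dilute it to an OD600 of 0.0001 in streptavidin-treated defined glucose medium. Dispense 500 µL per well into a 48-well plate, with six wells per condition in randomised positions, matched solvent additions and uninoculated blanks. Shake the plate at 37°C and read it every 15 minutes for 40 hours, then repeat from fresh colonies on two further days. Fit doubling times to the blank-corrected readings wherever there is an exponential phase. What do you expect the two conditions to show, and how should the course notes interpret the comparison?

Without BioB, my strain cannot convert dethiobiotin to biotin, so its growth depends on what it brings along and what I supply. Washing removes the broth but leaves biotin inside the cells, including that already attached to their carboxylases. This could support several divisions. However, going from an OD600 of 0.0001 to a readable 0.01 takes nearly seven doublings, so I expect most or all of that growth to be invisible. Exogenous fatty acids could ease the requirement, but a washed, heavily diluted inoculum in defined glucose medium should have very few available.

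The biotin I add has a less certain fate. It only helps if it reaches the cells, and streptavidin left in the medium would bind it almost irreversibly. Just 1 nM of free tetramer could capture the whole 4 nM dose. Both conditions would then stay flat, and matched solvent and blanks would not tell me why. My protocol does not say whether the streptavidin is removed, so this is a real risk, though an easily avoided one.

If the biotin stays free, I expect the supplemented wells to rise after several hours below detection, grow exponentially and level off, possibly when biotin runs out. Evaporation and clumping may distort late readings, but should matter little to the early fit. The unsupplemented wells will probably resemble the blanks, and fitting their drift would produce meaningless doubling times.

I will treat the medium with immobilised streptavidin and filter out the beads before adding biotin, then collect the curves as planned. The course notes should present the expected result as a biotin requirement in this mutant, with a doubling time for supplemented cultures and “no detectable growth” for the others. Students can estimate the effect as the difference in blank-corrected OD at a fixed time, treating the three days as the independent replicates.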